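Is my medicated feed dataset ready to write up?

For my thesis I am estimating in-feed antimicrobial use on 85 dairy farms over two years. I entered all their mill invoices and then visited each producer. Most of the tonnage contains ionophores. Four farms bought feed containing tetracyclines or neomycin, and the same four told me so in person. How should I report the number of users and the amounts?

These drugs commonly reach a farm in two ways. A mill delivers medicated feed and invoices it, or a veterinarian sells a premix that the producer mixes in. Your invoices cover only the first. Your visits may not cover the second either, since a few days of treating sick calves are easily forgotten or not regarded as medicated feed. Perfect agreement is therefore compatible with missing around half the users.

Before writing, approach every practice serving the 85 farms for its prescriptions and sales. Ask for handwritten prescriptions too, and any issued earlier that remained valid. Call producers back to ask what the vet supplied for feed or milk during outbreaks.

Assign each prescription to a mill delivery, a practice sale or no purchase. One with no mill invoice may be exactly what you missed, so check practice sales before declaring it unfilled. Work in reverse as well, because some deliveries have no prescription. Count farms with a purchase or reported use in any source, and tabulate unfilled prescriptions separately.

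Multiply kilograms of feed by mg/kg and divide by 1000 to get grams. Without a feed quantity, use animals × days treated × daily intake, assuming 2% of body weight for total dry matter, 2 kg for calf feed, or 15 g of replacer powder per kilogram of body weight. Make sure "days" is not simply how long the prescription was valid, establish whether animal numbers are current or annual, and have producers fill gaps. Prorate to your two years and divide by cow-years.

Run Lin's concordance and Bland–Altman plots separately for medically important drugs. Your ionophore-heavy total will probably barely move.

If you cannot get the records, write "at least four farms" and explain that both sources may miss direct veterinary sales. Do not double the figure, as the evidence for the gap's size is limited and local. Also state that purchases do not establish what animals received.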